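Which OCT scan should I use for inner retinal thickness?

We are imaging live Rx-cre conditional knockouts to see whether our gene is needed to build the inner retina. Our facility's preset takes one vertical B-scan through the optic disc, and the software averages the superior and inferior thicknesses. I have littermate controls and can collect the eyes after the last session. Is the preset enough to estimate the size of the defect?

Add a horizontal scan through the disc, or acquire a volume and analyse it by quadrant. Rx-cre may recombine fully only on the nasal side. Your vertical scan would then cross a mixture of mutant and normal cells, just as a dorsoventral tissue section does, and understate the thinning caused by complete deletion.

Log which eye you are scanning and verify which end of the image is nasal. Compare nasal thickness between genotypes at fixed distances from the disc. Turn off the averaging and report temporal values on their own.

OCT cannot see recombination, so finish with histology. Mark the eyes in place, prepare wholemounts and stain for your target protein. This matters because the evidence for a nasal preference is limited to one colony. If your fully deleted zone lies elsewhere, saved volumes will let you measure there instead.

Finally, if the affected cell type normally makes the protein in adulthood, check whether its remaining members still do. Positive cells escaped deletion, so the tissue they preserve is no evidence that the gene is unnecessary.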